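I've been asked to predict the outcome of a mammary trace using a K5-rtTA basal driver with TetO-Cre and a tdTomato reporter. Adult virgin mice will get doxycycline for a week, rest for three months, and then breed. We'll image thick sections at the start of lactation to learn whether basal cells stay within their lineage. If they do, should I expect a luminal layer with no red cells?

Most people would worry about lingering doxycycline, but three months is ample for clearance.

What bothers me more is that a prediction of none requires a repressed gene to be perfectly quiet. Such genes often retain slight activity, and a detector that accumulates and amplifies can make it look large. Pichia yeast that secrete a protein strongly can give equally dark blots with and without their inducer, probably because low output collects for hours and the stain saturates.

In our glands, recombination would do the collecting and alveolar growth the amplifying. One luminal cell that briefly made Cre could become a red cluster, and I would conclude that basal cells had crossed lineages.

The related K14-rtTA/TetO-Cre system can produce such clusters without doxycycline, probably by leaking during pregnancy, despite strictly basal labeling in virgins. Drivers differ, so for K5 I can only suspect it. I expect red basal cells, but I won't promise an empty luminal layer.

To find out, I'll breed never-induced littermates carrying every transgene and collect them at the same parity and lactation day. I'll record clone sizes and clones per amount of epithelium, mouse by mouse. Similar counts in both groups would point to leak, and only an excess after induction would make basal ancestry worth investigating.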